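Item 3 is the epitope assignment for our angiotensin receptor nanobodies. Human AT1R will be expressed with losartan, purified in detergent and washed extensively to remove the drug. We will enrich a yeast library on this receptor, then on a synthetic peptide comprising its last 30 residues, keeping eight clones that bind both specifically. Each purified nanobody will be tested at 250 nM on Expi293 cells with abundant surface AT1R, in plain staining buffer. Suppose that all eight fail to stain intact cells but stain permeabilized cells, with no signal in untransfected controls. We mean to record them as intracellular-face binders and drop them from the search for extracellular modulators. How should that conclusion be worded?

The receptor used for selection and the receptor on the cells have had different lives. One has seen losartan, detergent and long washes, while the other sits unliganded in a membrane. If some drug survived the washing, you could enrich nanobodies that need the antagonist-bound conformation, and an extracellular binder of that kind might fail in plain buffer. However, every retained clone must also bind a free synthetic peptide, which has neither a drug pocket nor a transmembrane fold. Dependence on losartan or on a detergent-induced shape therefore cannot reasonably explain these eight.

The peptide also supplies a location independently of the staining. The last 30 residues of AT1R lie in the cytoplasmic tail, beyond the seventh transmembrane helix, so antibodies to them should reach their target only once the membrane is opened. A tag or capture reagent shared between the two selections could mislead the enrichment, but it would not readily account for specific binding to both antigens together with staining that depends on AT1R transfection.

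Intact and permeabilized cells differ in more than access to that tail. Permeabilization also exposes immature receptor in the secretory pathway, whose outer face may be less shielded by glycans. That would matter if staining were your only evidence, but it would require all eight tail binders to recognize a second, unrelated epitope. Weak affinity is similarly unpersuasive, because surface receptor is abundant and the same 250 nM gives a signal once the cells are opened. The clean untransfected controls argue against general stickiness toward cell interiors.

Record them as "nanobodies recognizing the cytoplasmic C-terminal tail of human AT1R, within its last 30 residues, based on specific binding to the receptor and tail peptide and on AT1R-dependent staining of permeabilized but not intact cells." Given those results, I would be highly confident in that assignment. Drop all eight from the extracellular modulator search without further experiments.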